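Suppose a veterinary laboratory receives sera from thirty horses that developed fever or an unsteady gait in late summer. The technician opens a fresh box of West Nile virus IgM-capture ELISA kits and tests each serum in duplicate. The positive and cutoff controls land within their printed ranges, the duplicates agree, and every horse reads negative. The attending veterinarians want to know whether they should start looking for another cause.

A control vouches only for the reagents it needs to make colour. A horse's IgM needs both viral antigen and detection antibody. Some kit controls, however, are biotinylated IgM, which sticks to the capture antibody and picks up streptavidin-enzyme directly. They pass even when a dead reagent turns every infected horse negative. So the technician should repeat the plate, adding a negative serum and an independently confirmed, weakly positive West Nile IgM horse serum. If that positive is detected, she can report the negatives. Otherwise, she must reject the run.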